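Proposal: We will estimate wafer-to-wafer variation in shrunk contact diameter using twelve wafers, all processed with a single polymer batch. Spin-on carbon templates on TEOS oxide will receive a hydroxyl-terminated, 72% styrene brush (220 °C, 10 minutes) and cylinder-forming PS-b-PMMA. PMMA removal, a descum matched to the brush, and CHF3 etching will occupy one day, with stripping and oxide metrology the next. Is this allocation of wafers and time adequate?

Review: Polymer batch differences would ordinarily concern a reader, but using one batch removes them from this comparison.

The schedule rests instead on an untested premise, that a treatment common to two surfaces makes them equivalent. Each substrate can retain its own influence. Where the base of a cavity prefers the minority block, that block can lie flat across it and bring down a covering of the majority block. The error then recurs in every replicate, and adding replicates cannot correct it.

Expect the carbon here to be PS-wetting and the oxide PMMA-wetting. Lower graft density on oxide is a possible explanation that has not been measured. A descum matched to the brush would leave most of the residue in place, so all twelve wafers could yield closed or erratic contacts, and the variation reported would say little about the shrink itself.

The timetable must allow for a PS plug, tens of nanometers thick, between each opened cylinder and the PMMA-coated floor. Add a pilot wafer and a TEM session ahead of the main run. Measure the residue in cross-section after PMMA removal, and calculate a directional oxygen etch as thickness over in-hole rate, with overetch and adequate mask remaining. Take pilot pieces through that step and CHF3, strip them, and verify opening and diameter in the oxide. Release the twelve wafers only then, holding fill level and grafting conditions at the pilot's values.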